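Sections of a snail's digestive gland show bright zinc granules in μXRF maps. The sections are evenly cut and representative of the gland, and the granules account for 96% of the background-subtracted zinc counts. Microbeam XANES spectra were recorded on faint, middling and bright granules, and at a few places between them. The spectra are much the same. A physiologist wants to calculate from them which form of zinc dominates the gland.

Most people would fit the granule spectra and quote the result for the gland. A mass balance shows whether that is justified.

At even thickness, net fluorescence is approximately proportional to the amount of zinc. The share represented by the measured points is therefore w = (net counts in the sampled intensity range)/(total net counts). Let a species make up a fraction f of that zinc and f_rest of the remainder. Adding the two contributions gives

f_gland = w × f + (1 − w) × f_rest.

Since f_rest lies between zero and one, f_gland lies between w × f and w × f + 1 − w.

Trouble arises when extensive dilute tissue holds much of the metal but gives no usable spectra. Then w is small, the interval is wide, and agreement among enriched points cannot replace a bulk measurement.

In this gland, the granules alone give w = 0.96. The interval is only four percentage points wide, no larger than ordinary fitting uncertainty. The first instinct is right: fit the granule spectra against common standards, average them by zinc contribution, and report the leading form for the gland.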